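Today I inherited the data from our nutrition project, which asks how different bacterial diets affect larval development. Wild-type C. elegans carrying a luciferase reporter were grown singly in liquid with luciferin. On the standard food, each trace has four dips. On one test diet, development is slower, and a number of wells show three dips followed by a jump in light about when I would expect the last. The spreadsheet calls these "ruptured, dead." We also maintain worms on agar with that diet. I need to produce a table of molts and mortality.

The position of the jump bothers me. Rupture does increase the light, and I would consider it after a finished final molt. But a jump standing in for a dip can mean that the worm entered a molt and could not shed its pharyngeal cuticle. If I copy the spreadsheet, I may blame the wrong organ, lose a molt and date a death too early.

That connection comes from endpoint microscopy of a timing mutant, and the source of the extra light is unknown. I cannot assume a diet does the same thing. I need to see these worms' heads.

1. I will sort the traces into ordinary dips, clean stops, jumps replacing dips, jumps after finished dips, and partial dips. Partial dips get flagged as possible abnormal molts.

2. I will number each worm's molts in sequence, because slow growth makes the control schedule misleading.

3. I will rerun the diet, stop after the jumps, and retrieve worms by well, including normal-trace worms on the same food. This matters most. Our agar cultures are convenient, but they could look perfect if the defect requires liquid.

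4. I will image head and vulva with differential interference contrast. Cuticle still joined through the mouth plug, perhaps dragging out some pharynx, means failed shedding. Tissue outside the vulva means rupture. Any retained late embryos would argue against instant death, though starvation could explain their retention without a vulval fault.

5. I will give attempted and completed molts separate columns. A confirmed shedding failure after three dips gets four and three, with no automatic time of death.

6. I will list counts from truly ruptured worms as minimums. If later molts matter, I can block vulva formation with cdk-1 RNAi beside an empty-vector control, remembering that RNAi feeding bacteria would themselves alter the diet.

The table's legend will state the food, liquid medium and temperature.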